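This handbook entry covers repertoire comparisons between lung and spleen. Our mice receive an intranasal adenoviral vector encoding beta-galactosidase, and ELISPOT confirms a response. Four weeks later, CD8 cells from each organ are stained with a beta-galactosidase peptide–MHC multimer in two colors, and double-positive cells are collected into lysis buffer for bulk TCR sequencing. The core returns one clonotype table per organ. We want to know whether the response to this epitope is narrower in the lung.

Most people would start by calculating diversity for each organ and comparing the two within each mouse. That is the correct analysis for these samples.

1. Note which cells entered the library. With unsorted cells, responses to the vector preparation are mixed with responses to the insert. In blood, empty vector can then mimic a vaccine's diversity loss, perhaps tenfold, despite an ELISPOT dominated by the antigen. Such work needs sequenced empty-vector animals, with attention to hyperexpanded clones and V/J usage. Our cells were selected for binding the epitope, so that ambiguity is removed and no additional arm is needed.

2. Record sort purity and cell yield as usual. The number of cells collected limits how many clonotypes can be found, regardless of how many reads the core delivers.

3. Use comparable cell inputs and downsample each pair to equal depth. Otherwise, the better-sampled organ will tend to look more diverse simply because more rare clones were seen.

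4. Compute D = exp(−Σ p ln p), with p being each clonotype's fraction of its table. This expresses both richness and evenness as one effective clone count.

5. Take log10(D_lung/D_spleen) for every mouse. Pairing matters because even inbred animals recruit largely individual repertoires.

6. Summarize these ratios with a mean and confidence interval, treating the mouse as the replicate. Reads from one animal are not independent observations. An interval wholly below zero supports a narrower lung response.

7. Plot the ranked clone frequencies for both organs. This shows whether a difference comes from a few dominant clones or from fewer rare ones.

8. State the result for cells recognizing this epitope. Other epitopes and the total T-cell population were not measured and may behave differently.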